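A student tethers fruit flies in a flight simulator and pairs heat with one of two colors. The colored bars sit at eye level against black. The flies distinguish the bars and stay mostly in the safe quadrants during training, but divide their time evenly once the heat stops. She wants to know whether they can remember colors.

1. Does this show that they cannot?

No. On black, patterns at or below eye level can produce near-zero memory despite intact discrimination and heat avoidance.

2. What should she change first?

She should center the bars about 20° above the eye's equator. Since the best angle may vary between strains and rigs, she should verify heat-off preference in new flies.

3. Why must she also level each head?

Frontal retinal elevation is approximately bar elevation minus upward head pitch. A 20° upward tilt returns the raised frontal bar to the equator.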